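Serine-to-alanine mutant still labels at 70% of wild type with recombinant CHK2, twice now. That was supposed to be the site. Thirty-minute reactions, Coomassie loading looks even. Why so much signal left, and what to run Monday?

My best bet is that CHK2 phosphorylates more than one site, and thirty minutes is long enough to hide its preference. If your serine saturates early, slower sites catch up, so it could still be the best site. CHK2 may also be using a neighbouring serine or threonine, or the tag. Check band sizes too, because CHK2 autophosphorylates strongly and runs near 60 to 65 kDa, or about 90 kDa with GST.

On Monday I'd run the following:

- Compare wild type and mutant at 2, 5, 10 and 30 minutes at 30 °C, with about fivefold less kinase and 100 µM ATP plus tracer.
- Include kinase alone to reveal a comigrating band, substrate alone to catch contaminating activity, and kinase with the free tag.
- Cut out and count the bands alongside an ATP standard. More than one phosphate per molecule establishes multiple sites, though less doesn't exclude them.

If the mutant falls well behind early on, your serine is a preferred site and you just need shorter reactions. If it stays near 70% with clean controls, most of the phosphate goes elsewhere. In that case, send nonradioactive reactions, with and without ATP, for phosphosite mapping by mass spectrometry. Mutate the hits singly and in your existing mutant, starting with those that have arginine at minus three and a hydrophobic residue at minus five.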